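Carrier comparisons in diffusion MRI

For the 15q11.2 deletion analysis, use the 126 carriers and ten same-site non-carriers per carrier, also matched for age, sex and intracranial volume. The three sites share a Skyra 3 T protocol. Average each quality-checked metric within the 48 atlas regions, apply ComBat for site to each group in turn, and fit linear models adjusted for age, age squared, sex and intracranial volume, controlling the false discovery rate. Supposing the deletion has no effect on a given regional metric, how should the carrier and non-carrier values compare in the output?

ComBat was developed for expression arrays, where batches contain comparable samples and many features share information about batch effects. It moves each batch towards the sample-weighted mean of whatever data it receives. Running it separately therefore gives each group its own target, which could create a spurious difference if the groups came from the sites in different proportions.

Here, ten same-site non-carriers per carrier make those proportions identical. Both targets contain the same mixture of site effects, which cancels in the comparison, and matching also balances age, sex and head size.

The carrier corrections will be noisier, resting on roughly 40 people per site on average. However, they mainly move sites around the group's own mean, leaving that mean almost unchanged. Estimating three site means among 126 people removes only about 2% of the carriers' residual variance, too little to distort the tests appreciably.

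For a metric unaffected by the deletion, carriers and non-carriers should therefore agree within sampling error. The adjusted difference should centre on zero, with a standard error of roughly 0.09 residual standard deviations. About 5% of such comparisons will reach an uncorrected p below 0.05, and they should rarely survive false discovery rate control.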